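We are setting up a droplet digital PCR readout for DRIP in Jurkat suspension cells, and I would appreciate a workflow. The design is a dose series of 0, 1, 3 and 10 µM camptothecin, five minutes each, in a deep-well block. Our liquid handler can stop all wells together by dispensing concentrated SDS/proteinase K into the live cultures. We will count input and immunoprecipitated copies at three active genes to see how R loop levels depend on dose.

Replace the detergent stop with a washout, and lyse about 15 minutes later. Camptothecin stalls Top1 after it has cut one DNA strand. Dispensing SDS at that point makes the break permanent, and hybrids beside it probably unwind as you extract. Higher doses trap more enzyme, so the loss may grow with dose and flatten your curve. Digital counting cannot recover molecules that lost their hybrids before the pull-down, and the zero-dose wells have too few nicks to share the bias.

I would run the block this way.

1. At the end of exposure, pellet gently, remove the drug, and wash with warm PBS. Count the first spin as exposure time.
2. Resuspend in prewarmed drug-free medium and hold at 37°C, since religation is enzymatic.
3. Pellet again, timing things so that every well spends about 15 minutes in total without drug.
4. Have the robot add SDS/proteinase K at room temperature.
5. Extract the DNA and add a hybrid-containing spike-in ahead of the antibody.
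6. Convert copy counts to percent input, correcting for dilutions. Divide each gene's value by the spike-in's, then by the corresponding zero-dose result. Record exposure and drug-free times with the curve.

The timing has support at only a limited set of loci, and the mechanism is an inference, so pilot the top dose first. Harvest with and without washout, expecting more induction with it. Alongside, lyse cells in 1% SDS with no protease, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Count your targets in the washed, deproteinized pellet. If they remain enriched, find the briefest recovery that brings them close to vehicle, as waiting may also cost hybrids.

Finally, verify that the rise precedes washout by fixing cells as exposure ends and immunoprecipitating catalytically inactive RNase H1 expressed in them. Those R-ChIP samples should get no recovery period.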